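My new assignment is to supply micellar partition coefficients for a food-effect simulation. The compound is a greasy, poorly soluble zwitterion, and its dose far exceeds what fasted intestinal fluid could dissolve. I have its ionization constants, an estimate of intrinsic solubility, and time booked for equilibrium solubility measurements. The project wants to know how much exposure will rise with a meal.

Ordinarily I would fit FaSSIF and FeSSIF solubilities and stop, but that leaves out the fatty acids present in the gut. I cannot assume that extra lipid only helps. Oleic acid may halve fasted solubility, in which case I would overestimate fasted exposure and underestimate the meal's benefit. Fed solubility could go either way with pH.

So I need each medium with and without supplements. Oleic acid goes in at 0.53 mg/mL fasted and 6.5 mg/mL fed, and cholesterol at 0.027 and 0.72 mg/mL. I will measure fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7.

My model multiplies each aqueous solubility, neutral and ionized, by (1 + K × bile salt molarity/55.6) and adds the two, with a separate coefficient K for each form. It cannot see added lipid, so the standard pair and the supplemented pair each get their own fit.

I will simulate both states with both sets and lean towards the supplemented one. Little evidence shows how general this behaviour is, so my measurements must establish the direction. Without fasted clinical data, I will report both predictions.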